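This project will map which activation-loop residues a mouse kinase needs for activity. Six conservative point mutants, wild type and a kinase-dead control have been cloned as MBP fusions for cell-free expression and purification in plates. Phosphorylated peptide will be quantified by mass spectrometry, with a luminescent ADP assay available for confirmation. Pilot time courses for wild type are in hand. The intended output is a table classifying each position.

**Constructs.** All eight proteins will also be made as GST fusions, in parallel, before any further substitutions are considered. A mutant can work with one partner and fail with another even when wild type tolerates both. The ADP assay cannot expose this, because it measures the same construct. Part of every preparation will be cleaved and freed of its tag.

**Measurement.** We will measure peptide phosphorylation and autophosphorylation in the linear range, using equimolar kinase from independent preparations. Each format will be scored as (mutant rate − dead rate) / (wild-type rate − dead rate).

**Classification.** Scores near zero throughout will mean "required in vitro," and activity retained throughout will mean "substitution tolerated." Formats that differ by more than preparations do will be reported separately as "construct-dependent," prompting checks of aggregation, stability and loop phosphorylation. Any mutant obtained in only one format will receive a provisional entry naming its tag.

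**Limitations.** Evidence for tag-dependent verdicts is narrow, and cleavage may not undo misfolding. Biological claims will await native-promoter rescue of null cells, with protein levels matched to a wild-type rescue.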